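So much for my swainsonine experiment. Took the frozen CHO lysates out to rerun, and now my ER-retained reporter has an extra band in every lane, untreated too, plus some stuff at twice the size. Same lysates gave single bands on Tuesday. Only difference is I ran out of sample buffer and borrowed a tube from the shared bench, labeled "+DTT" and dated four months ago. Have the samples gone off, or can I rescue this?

Your lysates are very probably fine. DTT in a four-month-old bench tube will have largely oxidised, and incomplete reduction explains both findings: internal disulfides give an extra monomer band, usually faster, and disulfides between molecules give dimers.

1. Make up sample buffer with fresh DTT at 50 to 100 mM final, or use 5% β-mercaptoethanol.

2. For samples already in the borrowed buffer, add about 1 µL of fresh 1 M DTT per 10 µL. Heat at 95 °C for 5 minutes, or 70 °C for 10 if your reporter tends to aggregate, and load promptly.

3. Run one untreated lysate in the borrowed buffer with and without fresh DTT, leaving an empty lane between them because reductant diffuses. A return to one band confirms the cause.

If the high material survives fresh reductant, suspect aggregation from freezing or boiling. Try another aliquot in reducing sample buffer with 6 to 8 M urea at 37 °C for 30 minutes, without boiling. I'd only make new lysates if that fails too.

Judge the swainsonine effect from the rerun, remembering that a strictly ER-retained reporter may barely shift because the drug's main processing target is Golgi mannosidase II. Single-use DTT aliquots at −20 °C will prevent a repeat.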